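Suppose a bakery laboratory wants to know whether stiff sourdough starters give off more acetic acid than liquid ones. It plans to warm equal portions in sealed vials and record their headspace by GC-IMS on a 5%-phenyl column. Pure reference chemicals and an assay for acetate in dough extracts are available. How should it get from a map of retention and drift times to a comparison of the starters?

Run acetic acid, ethyl acetate and diacetyl individually, and test the acid assignment in dough before integrating anything. The reasoning starts with how the map forms.

One compound can yield several peaks, and a sample superimposes the patterns of many compounds. Two substances can thus assemble much of a third's pattern. This happens in kefir on one setup, where ethyl acetate fits two acetic acid peaks and diacetyl another, while the acid can pass unseen at several hundred mg/L, probably through poor sensitivity. Outcomes vary among laboratories and do not follow simply from using a 5%-phenyl column. For sourdough, therefore, test three consequences of a correct assignment.

First, a peak specific to the acid must lie apart from the other two compounds. Overlay the individual standards in both retention and drift time to see whether it does.

Second, the peak should recur in comparable dough containing as much acid or more. Assay the starters and inspect such samples. Where they lack it, relabel it tentatively, and only if it matches your own ethyl acetate or diacetyl. Assaying the original starter alone would show that acid is present without showing what made the peak.

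Third, more acid must give more signal. Split a sample and add enough acetic acid to one half to double its assayed level, as a starting point. Match the pH, because it affects how much acid enters the vapour. An unchanged peak is not measuring the acid. A rising peak must still satisfy the first condition.

Remedies follow only if positions coincide. Heating the drift tube shifts diacetyl to shorter drift times, so for that overlap use about 120 °C where the hardware permits. The setting may not transfer between instruments, so record all three standards again. If either aroma still overlaps, or heating is unavailable, try a polar column first.

Compare stiff and liquid starters by ordinary matching once the acid is both separate and responsive. Otherwise, leave the peaks unnamed and compare the extract assays.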